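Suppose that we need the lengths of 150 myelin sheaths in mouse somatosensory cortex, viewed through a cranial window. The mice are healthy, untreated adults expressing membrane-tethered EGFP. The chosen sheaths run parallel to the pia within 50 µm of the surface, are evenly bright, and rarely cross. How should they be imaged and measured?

Foreshortening in projections is the obvious concern, but sheaths parallel to the pia lie nearly flat in the image.

A subtler issue is that fluorescence defines the object being measured. If injury weakens a label, the worst affected material can drop out of the tally. Some brain immune cells lacking the actin regulator Arp2/3, for example, lose much of their identifying marker, for unknown reasons, and risk being excluded. Likewise, sheaths that have lost their axons can develop dim stretches that two-photon imaging detects and confocal can miss, probably exaggerating myelin loss.

That error requires faint membrane, and these sheaths are healthy, shallow and uniformly bright. Confocal imaging is therefore suitable. Collect stacks that contain both ends of each sheath, trace from tip to tip, and report the lengths by animal.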